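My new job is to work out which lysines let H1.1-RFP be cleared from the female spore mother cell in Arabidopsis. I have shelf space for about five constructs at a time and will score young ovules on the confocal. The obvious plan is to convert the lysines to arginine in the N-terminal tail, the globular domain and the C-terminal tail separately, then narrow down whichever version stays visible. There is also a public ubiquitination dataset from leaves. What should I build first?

I should start with about six lysines that have the strongest ubiquitination evidence, changed to arginine in one construct. The leaf data will do for ranking them.

The three-domain plan would mislead me. A large globular-domain block of H1.1 is cleared from these cells like wild type, although it contains a substitution that makes the protein persist on its own. I would drop the very domain I need. A few tail substitutions alongside the stabilizing one leave persistence intact, so a small set can give me a usable positive.

If the set persists, I will separate the suspected site from the other five. I will score coded ovules from several independent lines beside wild type and sequence any surprising negatives. For persistent mutants, I will compare localization and photobleaching recovery with wild type to test for tighter chromatin binding. My claim will be that the lysine is needed for normal removal, since images do not show where ubiquitin attaches.

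My first shelf gets wild type, the six-site mutant, the best globular-domain single mutant and the matching five-site remainder.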